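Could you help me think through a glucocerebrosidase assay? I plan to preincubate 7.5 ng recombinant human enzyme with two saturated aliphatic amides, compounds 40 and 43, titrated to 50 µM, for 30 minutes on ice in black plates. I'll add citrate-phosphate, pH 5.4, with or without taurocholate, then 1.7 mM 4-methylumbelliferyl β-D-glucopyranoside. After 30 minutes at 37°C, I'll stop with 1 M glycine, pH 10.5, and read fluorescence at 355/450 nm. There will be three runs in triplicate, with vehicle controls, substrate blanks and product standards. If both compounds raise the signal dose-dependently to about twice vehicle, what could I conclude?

Your signal starts as substrate, is released as 4-methylumbelliferone and becomes the bright anion when glycine is added. Nothing is transferred, so the compounds are still present at reading. Could they supply the extra light? They would have to match the entire enzymatic signal, yet saturated aliphatic amides have no conjugated system to absorb at 355 nm. Nor do they have any plausible means of cleaving the glycoside under these conditions. A bright impurity in both preparations is unlikely, and your blanks cover spontaneous hydrolysis. At 50 µM, neither compound could shift the pH of the glycine stop enough to brighten the product.

The enzyme has more opportunity to go astray. At 7.5 ng, some may adsorb or lose activity, and a greasy amide might protect it or provide a lipid-like surface that stimulates it. Protection alone would require vehicle wells to lose at least half their activity and the compounds to prevent that loss. The short, cold preincubation limits unfolding, though adsorption is possible if your diluent lacks carrier protein or detergent. This would still be real extra turnover, and a time course with carrier would help distinguish the mechanisms.

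You could conclude that both compounds dose-dependently increase recombinant glucocerebrosidase activity on this substrate to about twice vehicle, in whichever taurocholate condition shows the rise. It is reasonable to call them activators in this assay, although that does not establish an allosteric site or increased glucosylceramide breakdown in cells.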